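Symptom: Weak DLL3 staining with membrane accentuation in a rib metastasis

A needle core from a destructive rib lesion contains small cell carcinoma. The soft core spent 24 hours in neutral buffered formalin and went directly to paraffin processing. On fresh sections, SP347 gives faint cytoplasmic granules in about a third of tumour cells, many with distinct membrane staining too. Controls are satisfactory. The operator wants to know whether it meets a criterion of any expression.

Report the specimen as positive. False membranous SP347 staining is a concern when bone has spent a day or two in formic/hydrochloric acid, and membranous-only results after that treatment are held as indeterminate. This core went straight from formalin to processing, so it was never decalcified and that cause is absent. Granular cytoplasmic staining is the expected pattern, and membrane staining can accompany it in routinely processed tumours. Record both compartments and score as usual. Neither the skeletal site nor the faint signal calls for another specimen.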